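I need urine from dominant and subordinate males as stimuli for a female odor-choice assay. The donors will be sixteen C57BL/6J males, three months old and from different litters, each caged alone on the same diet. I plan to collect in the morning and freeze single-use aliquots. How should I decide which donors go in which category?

Dominance describes a relationship, and your donors have yet to form any. A quick sorting test will hand out labels regardless, but probably involves too little contact to make them true. With the obvious choice, the tube test, isolated strangers can still be reversing wins after a week. Your two urine pools might then be equivalent, and the females would seem indifferent to status.

Build the hierarchy before collecting. Form weight-matched fours, and let every pair meet for 30 to 60 minutes in each member's home cage. Note who does the greater share of fleeing and fending, as this predicts low rank better than attacks or weight do. Next run two tube round robins a day for at least a week. Experience elsewhere is mixed, so verify that winners repeat above chance, and collect only after four round robins without a rank change.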